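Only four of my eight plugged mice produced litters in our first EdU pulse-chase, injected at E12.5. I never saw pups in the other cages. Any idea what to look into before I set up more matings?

Most likely, those four were never pregnant. A plug only confirms mating, and four litters from eight plugs is disappointing but unremarkable, especially in C57BL/6 mice. Use proven males rested for a few days, and females aged 8 to 16 weeks in proestrus or estrus.

The next possibility is that pups were born and eaten overnight, which is common with first litters. Provide nesting material, avoid cage changes around delivery, and look in morning and evening from E18.5. Resorption is less likely, since a single EdU dose of 25 to 50 mg/kg is usually compatible with delivery, but recheck your calculation.

If you still have the four females and can spare them, the quickest test is to euthanize them and examine the uteri for dark implantation scars. No scars means pregnancy never established, while scars point to loss before or after birth. In that case, add saline controls and try a lower dose.

Next time, weigh each female at the plug and again before injecting. Pregnant mice have usually gained at least 3 to 4 g by E12.5. Afterward, a stall suggests resorption, and a sudden drop at term means she delivered. Plan on twice as many plugs as you need litters, and if newborns keep disappearing, collect at E18.5 if your chase allows.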